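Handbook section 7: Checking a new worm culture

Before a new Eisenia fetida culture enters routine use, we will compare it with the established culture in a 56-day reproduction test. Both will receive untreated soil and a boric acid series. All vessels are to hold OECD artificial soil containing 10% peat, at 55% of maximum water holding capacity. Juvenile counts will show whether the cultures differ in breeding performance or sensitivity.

1. Confirm that both cultures get the same substrate. Different soils at one percentage of capacity can differ widely in suction, and would need matching at pF 1.6 (−40 hPa).
2. Keep the 55% setting. Our only substrate is artificial soil with 10% peat, which reaches about pF 1.6 there, so retention measurements are unnecessary.
3. Include the boric acid solution in the water total, so every dose starts equally moist.
4. Top up by weight weekly to replace evaporation, then compare control counts and EC50s in the normal way.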